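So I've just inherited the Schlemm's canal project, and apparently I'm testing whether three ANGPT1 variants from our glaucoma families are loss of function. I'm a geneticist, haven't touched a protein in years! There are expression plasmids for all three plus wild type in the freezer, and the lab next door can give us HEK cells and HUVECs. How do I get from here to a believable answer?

Ask whether each variant is secreted, forms multimers and activates TIE2. You can test all three using conditioned medium, without purifying anything.

- Sequence the plasmids and check for tags, since an anti-ANGPT1 antibody may miss truncations.
- Transfect HEK cells with each variant, wild type and empty vector, using about 2 µg per well of a six-well plate. Switch to serum-free medium the next day and collect medium and cells 48 hours later.
- Blot both for ANGPT1. Protein present in cells but missing from medium suggests a secretion defect.
- Run the medium without reducing agent too, because ANGPT1 needs tetramers or larger assemblies to signal strongly.
- Starve confluent, early passage HUVECs in 0.5% serum for four hours, then add media matched for ANGPT1 content for 20 minutes. Lyse with phosphatase inhibitors and blot for phospho and total TIE2 and AKT.
- Before calling a secreted variant inactive rather than weak, stimulate confluent cells for an hour and stain for phospho (Tyr992) and total TIE2. Compare their ratio at cell junctions with empty vector and wild type, since blots may dilute weak activation confined there. This may require TIE2-overexpressing HUVECs.

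Get wild type working first, alongside 300 ng/mL commercial ANGPT1, and ask a neighbour to supervise your first blot. If signals are weak, concentrate the medium or immunoprecipitate TIE2.

A believable result is a consistent defect across three independent transfections and several doses, ideally with a benign population variant behaving normally. If carriers are heterozygous, co-express with wild type to look for dominant negative effects. Remember that cDNA assays miss splicing defects and nonsense-mediated decay, so normal activity doesn't clear a variant.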